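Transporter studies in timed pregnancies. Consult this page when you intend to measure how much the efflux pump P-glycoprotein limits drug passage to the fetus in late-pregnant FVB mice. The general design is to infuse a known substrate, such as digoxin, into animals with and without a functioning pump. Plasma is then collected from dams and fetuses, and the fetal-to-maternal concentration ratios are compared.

1. Choose paclitaxel, because digoxin understates placental activity in these mice. Pump deletion multiplies digoxin's maternal brain-to-plasma ratio about fortyfold but hardly alters its fetal ratio, whereas paclitaxel's fetal ratio increases several-fold.
2. Sample every group on the same gestational day, because the effect grows from roughly threefold at day 15.5 to seven- or eightfold at day 17.5.
3. Include knockout or fully inhibited controls, since a low ratio alone cannot demonstrate pumping.
4. Breed knockout litters from two knockout parents, because the placental barrier is fetal tissue.
5. Report the control ratio divided by the untreated wild-type ratio to isolate the pump's contribution.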